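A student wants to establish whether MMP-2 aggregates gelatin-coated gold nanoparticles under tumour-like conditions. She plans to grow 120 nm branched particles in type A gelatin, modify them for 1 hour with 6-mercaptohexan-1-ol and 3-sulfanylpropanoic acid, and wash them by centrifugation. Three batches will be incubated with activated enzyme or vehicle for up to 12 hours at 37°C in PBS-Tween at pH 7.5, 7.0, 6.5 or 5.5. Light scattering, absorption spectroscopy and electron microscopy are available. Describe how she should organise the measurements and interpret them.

Cleaving gelatin should remove the steric barrier that keeps the particles apart. Aggregation would then increase hydrodynamic diameter and broaden or red-shift the plasmon band, with absorbance falling as clusters settle.

Acid could partly protonate the carboxyl groups and weaken repulsion, but intact gelatin and Tween should still stabilise the particles. Moreover, each pH has its own vehicle control, so any clumping caused by buffer would appear there and would not be credited to MMP-2.

She should split each batch across all eight conditions and record size and spectra at the start and at intervals such as 1, 4, 8 and 12 hours, gently resuspending first. The three batches are her replicates. Endpoint electron microscopy provides supporting evidence, since drying can itself cluster particles.

She should then compare enzyme with vehicle at each pH and time, expecting slower cleavage at pH 5.5 because MMP-2 prefers near-neutral conditions. Growth in size and spectral change beyond the matched vehicle demonstrate MMP-2-triggered aggregation, and that difference at pH 6.5–7.0 shows that it works at tumour-like extracellular acidity.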